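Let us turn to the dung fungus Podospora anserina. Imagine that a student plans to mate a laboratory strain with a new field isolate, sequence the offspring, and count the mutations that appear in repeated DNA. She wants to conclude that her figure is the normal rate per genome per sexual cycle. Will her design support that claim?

Most people would average over both parents, but that alone cannot support it. Plentiful repeat-induced point mutation can come from just one parent. In Neurospora crassa, the Mauriceville genome shows very little even with a proficient mate, so averaging roughly halves the mate's rate. In Podospora, that is a risk to check. She should sequence the parents too, assign each mutation to one, and seek clustered C-to-T or G-to-A changes in well-covered repeats. If both show them, she averages. If one has almost none across many asci, she reports it separately and quotes the other's full rate.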